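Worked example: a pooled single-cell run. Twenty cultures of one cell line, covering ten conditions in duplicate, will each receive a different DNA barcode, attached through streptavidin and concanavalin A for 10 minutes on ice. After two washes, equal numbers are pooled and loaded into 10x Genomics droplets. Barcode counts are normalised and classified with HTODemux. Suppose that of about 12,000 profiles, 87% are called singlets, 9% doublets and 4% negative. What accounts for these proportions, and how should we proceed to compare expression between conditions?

Cells enter droplets approximately at random, so some droplets receive two. The usual rough 10x rate is 0.8% per thousand recovered cells, giving 9–10% at 12,000 profiles. With twenty equally represented barcodes, about 95% of these pairs carry different tags and can be recognised, which predicts almost exactly the observed 9%. Same-barcode pairs should leave only about 0.5% of profiles as hidden doublets.

Concanavalin A could in principle agglutinate cells or move between them after pooling. Extensive transfer or clumping between samples would push the doublet fraction well above the loading expectation, and there is no such excess. Clumps formed within a culture would escape barcode detection, but unusually high RNA counts would help flag them. The 4% negatives are plausibly weakly labelled cells, debris or droplets containing mostly ambient RNA.

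The comparison also assumes that losses are similar across conditions. A treatment that changes surface glycosylation or damages cells could concentrate negatives in one condition, and that error would not cancel. There are about 480 negatives against roughly 1,200 profiles per condition, so it would matter if most came from one. With one cell line and 87% singlets, this is not the likeliest explanation, and singlet yields per barcode, together with where negatives cluster by expression, will show it. Labelling itself is brief, cold and common to all cultures, so it should contribute little to expression differences.

These proportions indicate a normal, successful run. Remove the doublets and negatives, apply ordinary RNA quality filters, and confirm that each barcode retains something near the expected 520 cells, from about 10,400 singlets in total. Sum raw gene counts by culture to obtain twenty pseudobulk profiles, then compare conditions with edgeR or DESeq2, using the two cultures per condition as the replicates. No batch correction by barcode is needed, and applying one would remove the condition effects being sought.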